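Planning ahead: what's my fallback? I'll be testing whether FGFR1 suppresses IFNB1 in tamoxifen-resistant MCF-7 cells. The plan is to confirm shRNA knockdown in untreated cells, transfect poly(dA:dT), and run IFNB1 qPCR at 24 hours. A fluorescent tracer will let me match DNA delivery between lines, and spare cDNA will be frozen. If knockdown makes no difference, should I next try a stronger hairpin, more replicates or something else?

Best answer: People will tell you to suspect unequal transfection, but your tracer covers that. Notice instead that you certify the cells in one state and question them in another. Whenever the step in between can reverse what you certified, the two groups may end up much the same, and a negative result no longer tests the hypothesis.

In your case, FGFR1 could be low going in and near normal coming out. That would favour equal IFNB1 even if FGFR1 is a suppressor. More replicates wouldn't fix it, and a hairpin that performs better at rest isn't guaranteed to hold either.

A day of poly(dA:dT) can partly or wholly restore silenced FGFR1 mRNA, even though control-shRNA cells keep their usual level. Interferon feedback has been proposed, but the cause is unknown, and recovery of the protein is unproven.

So include mock wells for both lines now, and make that spare cDNA your first stop. Measure FGFR1 in all four groups, and divide knockdown by control within each treatment. If the ratio climbs toward 1 with stimulation, your null is inconclusive. Switch to FGFR1 knockout or an acute inhibitor, which should enhance IFNB1 if your idea is right. Then test the opposite direction with overexpression, which should blunt it.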